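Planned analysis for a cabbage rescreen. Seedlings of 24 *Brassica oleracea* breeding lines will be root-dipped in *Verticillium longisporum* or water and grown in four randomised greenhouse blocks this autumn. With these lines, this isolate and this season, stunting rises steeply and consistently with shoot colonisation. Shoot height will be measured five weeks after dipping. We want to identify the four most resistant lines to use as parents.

Lines will be ranked by height retained under infection. That measure is misleading when stunting fails to follow fungal load, as in winter or spring screens of Arabidopsis Bur × Ler families, where the more colonised tend to be less stunted. Our material is greenhouse Brassica, and stunting rises strongly with colonisation in these very lines and conditions, so height is a suitable stand-in.

For each line in each block, we will divide the mean height of inoculated plants by the mean height of mock plants. This allows for natural differences in stature. Plants that die after inoculation will be counted and reported alongside the ratios, so that a few tall survivors cannot make a line look resistant.

We will fit a model with line and block as factors, inspect the residuals, and report each line's mean ratio with a 95% confidence interval. No additional plating or adjustment for maturity is needed for this ranking. The four lines with the highest ratios and good survival will be chosen as parents.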